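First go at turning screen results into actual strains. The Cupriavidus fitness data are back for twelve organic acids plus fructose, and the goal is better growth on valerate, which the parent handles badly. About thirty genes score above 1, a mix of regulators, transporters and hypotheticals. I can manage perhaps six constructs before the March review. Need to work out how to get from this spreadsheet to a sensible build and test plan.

I'll build four single deletions and, if two regulators look like partners, their double in the first round. A positive score means that disrupting the gene helped, so these are knockout candidates, transporters included.

To get the shortlist, I'll keep genes that score well in each valerate replicate, have a t statistic above about 4, and are supported by several independent insertions with decent starting counts. Insertions clustered at one end or in one orientation could be affecting a neighbor, so a deletion might not reproduce them. Hits in the same operon count as one candidate.

Next I'll compare conditions. Genes that also score well on fructose probably reflect general growth advantages, while those specific to valerate or related acids go to the top. Anything strongly negative on a substrate I need gets dropped. Among the survivors, I'll favor large effects and different mechanisms, perhaps two regulators (especially near acyl-CoA or beta-oxidation genes), one transporter and the best hypothetical. The second regulator can score modestly on valerate if it scores strongly on a related acid and sits beside genes for a complementary step. Negative scores are useful too, since they mark the pathway I might need to turn up, including the methylcitrate cycle that handles valerate's propionyl-CoA. I'll also read those on related acids the parent uses well, since one dominant mutant can mute them on valerate.

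While the primers are on order, I'll grow the parent on 5, 10, 20 and 40 mM valerate at fixed pH, with and without fructose. Inhibition with fructose present means toxicity, which would favor tolerance hits. Otherwise, catabolism is the better target. I'll also start passaging the pool on valerate, as a cheap source of improved isolates if the deletions disappoint.

I'll make the four in-frame deletions in parallel with sacB, allowing about a month, and go straight on to the double without waiting for phenotypes. If two repressors block different steps, neither deletion may do much alone. That's a gamble, since the screen can't measure combinations, but worth one slot. Then I'll test three independent cultures of each against the parent in the original screening medium, plus fructose and neighboring acids to catch trade-offs. I'll record lag, rate and final OD, and keep a single if it matches the double. A score of 1 is only about twofold enrichment over the whole experiment, so flat-looking results get a competition assay before I reject them.

Any remaining slots go to combining the best pair or complementing the strongest single, leaving two weeks for flask confirmation before March.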